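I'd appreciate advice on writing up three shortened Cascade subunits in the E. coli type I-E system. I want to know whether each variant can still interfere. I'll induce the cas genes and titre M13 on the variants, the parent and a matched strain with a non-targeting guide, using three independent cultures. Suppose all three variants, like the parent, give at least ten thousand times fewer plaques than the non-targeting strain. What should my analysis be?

Analyse the plaque counts in the usual way. Plaquing misleads when a variant gives no protection and is declared inactive, because a weakened type I-E variant can fail against phage while still restricting a target plasmid. In the outcome you describe, every variant protects strongly. There is no negative result behind which weak activity could hide, and plaquing is a valid way to detect strong interference.

For each culture, calculate the titre as plaques divided by the product of the volume plated and the dilution, written as a fraction. Divide that by the titre on the non-targeting strain from the same day to get the efficiency of plating. Where no plaques appear, use the titre that one plaque would represent and give the efficiency as less than that limit.

Plot the three replicates for each strain on a logarithmic axis with the parent alongside. With efficiencies of one in ten thousand or lower, report that all three variants retain strong interference and that each removed segment is dispensable for it under your induction conditions.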